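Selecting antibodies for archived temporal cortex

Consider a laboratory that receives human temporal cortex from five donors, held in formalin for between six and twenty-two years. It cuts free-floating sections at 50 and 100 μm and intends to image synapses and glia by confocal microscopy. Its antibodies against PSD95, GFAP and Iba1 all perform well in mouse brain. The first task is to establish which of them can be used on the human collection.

A screen based on one incubation discards usable antibodies. Even 72 hours may produce only weak or shallow labeling, possibly because antibody is depleted or moves slowly through cross-linked tissue. The appearance suggests a destroyed epitope, yet renewing the primary often restores labeling with no antigen retrieval or clearing. Set aside about eleven days for the following procedure.

1. Place the sections in phosphate-buffered saline under a 30-watt ultraviolet lamp for 18–24 hours. This lessens the autofluorescence that conceals dim structures.
2. Permeabilize in 0.3% Triton X-100 for 30 minutes, then add 2% horse serum and block for two hours.
3. Dilute the primary in blocking solution, typically to 1:200–1:250, and shake the sections in it for 72 hours at 4 °C.
4. For any weak or shallow stain, discard the solution and repeat with newly diluted primary. This is the decisive step. Begin with a total of two rounds at 50 μm and three at 100 μm.
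5. Wash and incubate in secondary for two hours at room temperature. Give 100 μm sections a second incubation in fresh secondary.

To fix the schedule, take adjacent sections through one, two and three rounds, including the twenty-two-year tissue and controls lacking primary. Acquire stacks with unchanged settings, subtract background and plot intensity against depth. A central trough points to incomplete penetration, while a continuous fall away from the objective points to optical loss. Adopt the shortest schedule that yields uniform labeling and the expected morphology.

An antibody that still fails after three rounds should be exchanged for another against the same protein. GFAP and Iba1 antibodies that succeed in mouse vary in their usefulness here.

These recommendations rest mostly on qualitative observations at 50 μm. Each antibody needs confirming at 100 μm, and thicker sections are untested. Whether renewal beats a stronger solution or one equally long incubation is unknown, and can be checked on neighboring sections.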